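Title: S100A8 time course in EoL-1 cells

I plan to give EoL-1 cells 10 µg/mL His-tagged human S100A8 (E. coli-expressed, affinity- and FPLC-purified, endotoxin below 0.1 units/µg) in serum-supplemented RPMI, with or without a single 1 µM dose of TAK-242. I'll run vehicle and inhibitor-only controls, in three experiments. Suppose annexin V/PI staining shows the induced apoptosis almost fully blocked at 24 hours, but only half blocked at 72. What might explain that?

The obvious reading is that S100A8 triggers apoptosis through TLR4, and that either the blockade weakens or a slower route contributes later. TAK-242 binds covalently, but over three days cells divide and make new receptor while free inhibitor may be lost. Even slight residual signalling could add up to substantial death by 72 hours.

Could endotoxin from E. coli be the real TLR4 stimulus? Your dose brings in less than 1 unit/mL, roughly 0.1 ng/mL. That can elicit cytokines from very sensitive monocytes, but it is an unlikely cause of substantial apoptosis in EoL-1 cells. TAK-242 also blocks endotoxin signalling, so contamination would not itself explain the late escape.

The straightforward reading therefore holds, provided the inhibitor-only cells stay healthy: early death is largely TLR4-dependent, and later death reflects incomplete blockade or a TLR4-independent route, such as RAGE signalling. Replenish TAK-242 daily to help separate them. Restored protection would indicate fading inhibition, while a persistent half block would favour a second pathway.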